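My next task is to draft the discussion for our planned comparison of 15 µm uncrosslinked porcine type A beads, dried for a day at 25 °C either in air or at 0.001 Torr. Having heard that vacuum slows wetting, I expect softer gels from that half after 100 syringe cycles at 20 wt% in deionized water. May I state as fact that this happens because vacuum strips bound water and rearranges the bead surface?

My sentence joins two causal claims, and only one is established. I can say plainly that high-vacuum drying slows wetting and that the slower hydration delays gelation. Why vacuum slows wetting is unknown. Lost bound water and a rearranged surface are my guesses, and neither a droplet time nor a modulus would demonstrate them.

To document the hydration part, I will use one batch, with the reference half spread thinly in ventilated air for 24 hours at 25 °C and about 25% relative humidity. I will time a 20 µL droplet on each half, expecting the vacuum-dried one to take several times longer. Then I will mix each identically, with and without an hour in water beforehand. The soaked pair should reach comparable stiffness, since vacuum-dried beads remain able to gel. Unsoaked readings alone would invite readers to conclude that we had ruined the gelatin.

The discussion will attribute the delay to slow hydration, say that the cause of the slower wetting is unknown, and recommend air drying for immediate mixing or an hour's soak after vacuum.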